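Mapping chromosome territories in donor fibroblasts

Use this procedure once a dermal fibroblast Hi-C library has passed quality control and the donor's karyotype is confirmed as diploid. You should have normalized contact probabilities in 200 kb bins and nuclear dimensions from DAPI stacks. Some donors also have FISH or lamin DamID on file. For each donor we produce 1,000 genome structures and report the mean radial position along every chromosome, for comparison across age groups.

1. **Enter 0.002 as the last interchromosomal cutoff.** This choice matters most, and it is made separately from the intrachromosomal setting. Conventional values near 0.01, including 0.008, throw away a multitude of infrequent contacts that together arrange the territories. Expect skewed radial profiles and weaker A/B separation if you use them.

2. **Keep contacts that reach only a few structures.** The expected count is population size times probability, so the faintest appear about twice. Being close to the sampling limit does not make them dispensable as a group.

3. **Fit in tiers, from common contacts to scarce ones.** In every tier, switch between distributing contacts among structures and relaxing coordinates until convergence. Each tier then starts from a settled population.

4. **Complete all tiers, however few violations you see.** The violation score describes only restraints already imposed.

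5. **Make independent runs and retain their last tiers.** Overlay the radial profiles and compare compartment segregation. Run-to-run variation is your baseline, and tier-to-tier changes above it must be reported as cutoff dependence.

6. **Decide whether Hi-C needs support.** When few reads link different chromosomes, include lamin DamID and FISH restraints where available, since underestimating those links damages global organization. Consider DamID even with a good library, because Hi-C alone can predict lamina association poorly in flat fibroblast nuclei.

7. **Validate with a measurement excluded from fitting.** Imaging, TSA-seq or unused DamID will serve. A well-folded chromosome can still be misplaced. Moreover, 0.002 has only idealized computational support, and the effects of going lower or of spurious ligations are unknown. Shallow or noisy libraries need this check most.

8. **Recalibrate whenever resolution, population size or modeling method changes.** The value may not transfer. Simulate contacts from a population designated as ground truth, reconstruct it three times per candidate cutoff, and adopt a cutoff that reproduces its radial profiles.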